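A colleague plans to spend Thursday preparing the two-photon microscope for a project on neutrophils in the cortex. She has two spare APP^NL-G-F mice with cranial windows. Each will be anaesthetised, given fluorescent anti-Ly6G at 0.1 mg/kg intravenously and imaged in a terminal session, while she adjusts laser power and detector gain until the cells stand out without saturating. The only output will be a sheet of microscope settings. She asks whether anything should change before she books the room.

The plan is sound. The injection deserves a moment's thought, because in anaesthetised mice of this line, that dose of anti-Ly6G raises cerebral blood flow within 1.5 hours, with no rise detected in wild-types. Since the model starts with lower flow, comparing the genotypes after labelling can make its deficit look too small. Results differ between labs, so anyone making that comparison should check in their own model mice whether flow rises more from baseline after antibody than after an equal volume of vehicle. By default, they should also record flow before labelling.

Thursday's session, however, produces only a laser power and a detector gain. No flow or stall measurement will be reported from these animals, so there is no deficit to underestimate. She needs to see how bright the labelled cells are, and that requires the antibody to be present. A baseline flow recording or a vehicle group would contribute nothing to those settings.

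She should book the room, inject as planned and tune the microscope on the labelled cells.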